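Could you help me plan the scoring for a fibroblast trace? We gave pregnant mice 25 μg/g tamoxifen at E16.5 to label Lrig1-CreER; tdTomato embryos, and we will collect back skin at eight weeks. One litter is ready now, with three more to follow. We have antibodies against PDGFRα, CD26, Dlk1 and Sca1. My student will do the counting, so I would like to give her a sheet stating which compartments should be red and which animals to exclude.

A hastily written sheet would list reticular dermis as negative, and your student would discard well-labelled animals. Although Lrig1 is the standard upper lineage marker, efficient E16.5 induction labels deeper cells too. Whether this reflects recombination in weakly expressing cells or later mixing is unresolved.

1. Use the first litter to establish labelling efficiency. Your dose and reporter can give efficient recombination, but dose alone does not guarantee it. Sparse induction marks mainly arrector pili and dermal papilla.

2. If labelling is efficient, write graded expectations on the sheet. Papillary dermis, dermal papilla and arrector pili should be positive. Expect abundant labelled dermal sheath cells and labelled fibroblasts in the reticular layer. The adipocyte layer should be largely negative, with occasional red Sca1+ cells.

3. For each compartment in each mouse, divide tdTomato+ PDGFRα+ cells by all PDGFRα+ cells. Keep sheath cells separate from fibroblasts between follicles, and mature adipocytes separate from neighbouring stroma.

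4. Exclude no animal for reticular label. Judge leakiness from uninduced mice of the same genotype.

5. Identify deep red cells with Sca1. At eight weeks, Dlk1 protein is gone, and CD26 marks most reticular fibroblasts despite being a papillary marker in neonates.

6. Match hair cycle stage across animals. Cells currently expressing Lrig1 are scarce in telogen but approach half of fibroblasts in anagen.

7. If you need to separate the lineages, add an E16.5 Dlk1-CreER trace, which should stay in the lower dermis of adult telogen skin. If you add a treatment, include identically induced vehicle controls before claiming migration or fate change.

The evidence behind these expectations is limited, comes mainly from adult sections and lacks a controlled dose series. Have your student measure the reticular fraction in your own mice without setting a pass mark for it.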